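When true exceptions are scarce, mistakes made on ordinary cases can outnumber them.

In malaria parasites, a gene that resists disruption is often labeled essential. Yet disruption sometimes fails for dispensable genes, and repeating it repeats any flaw in the construct, so the essential list grows too long.

In single-nucleus genotyping, accepting every well-supported transcript molecule can produce too many mutant cells, even among lineages that should have none. Molecules joined during amplification or given the wrong cell barcode are possibly responsible.

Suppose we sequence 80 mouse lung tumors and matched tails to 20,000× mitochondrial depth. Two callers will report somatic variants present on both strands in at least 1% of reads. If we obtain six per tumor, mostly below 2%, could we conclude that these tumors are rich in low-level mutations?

Here too, exceptions are drawn from a large pool with no measured false-call rate, and confirmation reuses the same evidence, so persistent errors get confirmed.

| Case | Ordinary pool | Weak reassurance | Inflated count |
|---|---|---|---|
| Parasites | Dispensable genes | Repeated failure | Essential genes |
| Nuclei | Normal cells | Many reads | Mutant cells |
| Tumors | Unmutated positions | Depth, two callers | Mutations |

Six could therefore be a considerable overestimate.

In human tumors, systematic artifacts with excess T>G can pass all these filters at 1–5%. Whether this mouse workflow shares them needs checking. Take its calls above 5% as a reference, and compare substitution types and strand bias at 1–2%, 2–3% and 3–5%. Real mutations should resemble the reference. Unless every added bin does, report the burden above 5% and leave the rest unresolved until a subset is tested with independent, error-corrected libraries.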